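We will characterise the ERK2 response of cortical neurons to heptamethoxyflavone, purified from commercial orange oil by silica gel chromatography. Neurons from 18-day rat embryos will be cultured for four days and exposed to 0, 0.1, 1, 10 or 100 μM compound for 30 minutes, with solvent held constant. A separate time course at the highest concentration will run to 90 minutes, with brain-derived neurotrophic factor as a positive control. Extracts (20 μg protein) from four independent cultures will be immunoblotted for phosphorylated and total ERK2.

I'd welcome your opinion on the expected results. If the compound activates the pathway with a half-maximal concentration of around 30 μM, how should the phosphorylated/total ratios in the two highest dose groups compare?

For a simple saturating response with a Hill slope of one, the fraction of maximal stimulation is the concentration divided by the sum of the concentration and the half-maximal value. With a half-maximal value of 30 μM, this gives 25% at 10 μM and about 77% at 100 μM. The two highest doses thus straddle the midpoint, and the increase above baseline should differ about threefold.

One possible complication is solubility. Heptamethoxyflavone is lipophilic, and 100 μM corresponds to roughly 43 μg/mL, so some precipitation or binding to medium proteins is conceivable. To erase the difference, however, the available concentration would have to plateau near that achieved at 10 μM. That is unlikely for a brief exposure with a carrier solvent, and a half-maximal response at 30 μM already implies that delivery keeps increasing beyond 10 μM. Inspecting the top-dose medium for crystals is a sufficient precaution.

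Timing could also matter, since ERK activation is often transient and a stronger stimulus can peak earlier or provoke more feedback. The response at 100 μM would have to lose about two thirds of its expected size by 30 minutes to fall to the 10 μM level. Nothing given suggests such a selective decline, and the planned time course will show whether 30 minutes misses the peak badly.

The phosphorylated/total ERK2 ratio should therefore be clearly higher at 100 μM than at 10 μM, with roughly three times the increase over vehicle. The ratios themselves will differ by less than threefold because both include basal phosphorylation. For illustration, if maximal activation were five times vehicle, the groups would read about 2.0 and 4.1 times vehicle. A steeper response curve would widen the gap. The 100 μM group would still be short of the plateau, so this series would demonstrate dose dependence while defining the half-maximal concentration only loosely.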